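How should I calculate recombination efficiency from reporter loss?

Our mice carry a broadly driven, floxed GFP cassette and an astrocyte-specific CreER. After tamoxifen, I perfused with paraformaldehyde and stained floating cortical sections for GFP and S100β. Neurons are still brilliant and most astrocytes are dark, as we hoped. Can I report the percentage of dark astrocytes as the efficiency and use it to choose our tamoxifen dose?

First show that you can detect unrecombined astrocytes. After aldehyde fixation, they can stain weakly beside bright neurons, which would inflate your efficiency. Before blocking, heat sections at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) with 50 mM glycine. Compare them with unheated neighbors at identical settings, including Cre-negative reporter mice and GFP-free mice. If heating reveals more astrocytes while GFP-free tissue stays blank, use heated sections throughout and measure loss against the Cre-negative baseline. Evidence for this effect is limited, so let your comparison decide.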